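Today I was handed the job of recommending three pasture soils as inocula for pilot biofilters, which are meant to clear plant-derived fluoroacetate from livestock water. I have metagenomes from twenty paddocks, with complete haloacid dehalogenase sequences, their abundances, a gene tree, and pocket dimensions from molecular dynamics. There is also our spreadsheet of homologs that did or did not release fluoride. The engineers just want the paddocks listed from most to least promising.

Any paddock ranking rests on which genes I count as defluorinators. Summing the tight-pocket genes is tempting, but compactness does not separate defluorinators from enzymes that only remove chlorine, so I could discard the best soil. Counting a favored clade fails too, since the activities are intermixed on the tree. Part of the specificity lies outside the active site, notably in the C-terminal tail.

I will therefore make a structure-aware alignment of the spreadsheet enzymes and the soil proteins, with their ends intact. After one-hot encoding the variable positions, I will train a 1,000-tree random forest on the measured labels. I need to withhold entire clusters and compare it with simply copying the nearest homolog's label. If both do badly, I will sample for diversity.

Otherwise, I will provisionally rank paddocks by the abundance of genes scoring above about 0.8. These scores have had little prospective testing and do not predict filter performance. Before naming three soils, I will assay their leading enzymes and a few low scorers, then check fluoride release in soil slurries.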